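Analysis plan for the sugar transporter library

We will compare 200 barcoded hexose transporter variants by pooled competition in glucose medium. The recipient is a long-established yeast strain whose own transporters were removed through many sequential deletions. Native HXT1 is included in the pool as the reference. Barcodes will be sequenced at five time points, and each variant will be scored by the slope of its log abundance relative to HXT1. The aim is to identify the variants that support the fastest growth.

Before pooling, we will test whether HXT1 restores the recipient toward true wild-type growth. Barcode ratios cannot reveal a background defect shared by every competitor, which could make all adequate transporters tie.

We will culture the parent, empty-vector recipient and HXT1 recipient separately in the competition medium, fit exponential ln(OD) slopes, and calculate µ(HXT1)/µ(parent). If this is far below one, allowing for plasmid burden and expression, and dissimilar transporters stall at that same rate, we will recreate the required deletions with Cas9 in a healthy parent. We will then recheck recovery and screen the entire library.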